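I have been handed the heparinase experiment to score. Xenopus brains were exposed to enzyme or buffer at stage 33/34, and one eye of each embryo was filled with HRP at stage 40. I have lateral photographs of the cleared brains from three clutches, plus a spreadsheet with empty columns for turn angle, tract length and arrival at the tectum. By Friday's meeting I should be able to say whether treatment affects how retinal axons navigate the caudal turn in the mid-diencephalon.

These are whole-eye fills, so each tract is a crowd of axons, and all three columns describe its successful members. If many stop at the turn while the others carry on, I will enter a normal angle, a normal length and a yes for arrival. What would change is the thickness of the tract afterward.

I need to measure how much gets through. I'll use controls to settle the turn's landmarks, the edge rule and how far along to look, then have the files coded. In every well-filled brain, even those with an innervated tectum, I'll measure perpendicular to the tract and divide its greatest width beyond the turn by its width at the turn. If axons arrive but none pass, that is zero. Tracts that never arrive get their own tally.

My main test will be that ratio against buffer-treated siblings, which should sit near 1. If it drops, I'll inspect both widths, since spreading at the bend also lowers it, and look for endings gathered there. Angle stays as a separate score.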